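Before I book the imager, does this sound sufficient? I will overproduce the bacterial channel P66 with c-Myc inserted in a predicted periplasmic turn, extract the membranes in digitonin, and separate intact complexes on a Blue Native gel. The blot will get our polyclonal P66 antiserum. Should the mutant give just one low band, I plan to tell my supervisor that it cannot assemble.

Reading assembly from one antiserum blot is customary, but it can overlook a complex that is present. Antiserum misses one overproduced P66 mutant's full-size complex, which anti-c-Myc reveals. Anti-c-Myc itself misses C-terminally tagged P66, which antiserum detects.

Not every insertion is affected, so test yours on duplicate blots, one per antibody. Include equally expressed, untagged wild type and a strain lacking P66, and measure channel activity separately. A specific full-size band on either blot establishes some assembly. Report impaired assembly or stability only when both show just smaller forms and wild type assembles fully.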